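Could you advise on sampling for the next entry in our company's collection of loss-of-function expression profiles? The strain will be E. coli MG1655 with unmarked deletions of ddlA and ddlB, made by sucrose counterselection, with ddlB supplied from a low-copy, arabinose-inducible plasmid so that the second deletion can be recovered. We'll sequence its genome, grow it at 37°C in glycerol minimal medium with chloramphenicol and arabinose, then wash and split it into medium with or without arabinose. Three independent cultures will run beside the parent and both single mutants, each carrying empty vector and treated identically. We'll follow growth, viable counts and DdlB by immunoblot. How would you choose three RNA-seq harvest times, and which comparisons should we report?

Your harvest times should follow the loss of DdlB, which may lag well behind arabinose removal. Washing stops most new synthesis, but existing enzyme will probably disappear mainly by dilution. If induction leaves thirty times more than the cells need, they must double about five times before feeling any shortage. In glycerol that could take most of a working day, and an ordinary batch culture might reach stationary phase first, when demand for wall precursors falls. I think the main risk is a profile of cells that never became limited. Leaky expression could have the same effect, although the low copy number helps.

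MG1655 consumes arabinose, so withdrawal also changes carbon metabolism, but your identically treated parent measures that response. Deleting ddlB could disturb the downstream ftsQAZ genes, whose promoters partly lie within it, but that deletion is shared by both halves of the split and by the ddlB single mutant. Chloramphenicol and vector burden are likewise matched. Lysis matters more for timing, since late samples would represent damaged cells and survivors.

I would run one pilot with your planned measurements, diluting into warm medium as needed to keep OD600 below about 0.3 and counting cumulative doublings, then use the same regimen for the real experiment. Take the first harvest when DdlB has clearly fallen but growth is unchanged, the second when growth first departs from the induced culture, and the third when the defect is established but before substantial loss of viability or turbidity. If growth remains normal after about ten doublings, hold the sequencing until you have reduced basal expression.

Harvest all controls alongside at comparable densities. Report the double mutant without versus with arabinose at each time, and make the headline result that difference minus the parent's corresponding response. Each single mutant versus the parent, and the induced double mutant versus the induced parent, belong in the entry as supporting comparisons.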